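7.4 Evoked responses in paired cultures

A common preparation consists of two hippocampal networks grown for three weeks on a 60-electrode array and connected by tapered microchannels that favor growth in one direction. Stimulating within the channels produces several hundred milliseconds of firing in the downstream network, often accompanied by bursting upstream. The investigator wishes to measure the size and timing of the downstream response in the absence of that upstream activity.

The customary silencer is tetrodotoxin, but applying it upstream can eliminate roughly nine in ten downstream responses, even when counterflow should theoretically exclude it. It probably reaches the stimulated axon segments. Downstream spontaneous activity remains normal and gives no warning.

Glutamate receptor antagonists are the better choice because they prevent network recruitment without impairing conduction. First obtain a baseline with 200 biphasic pulses (±800 mV, 260 µs per phase, 3 seconds apart). Then apply CPP and CNQX upstream at 50 µM each, blocking NMDA and AMPA/kainate receptors respectively. Maintain the downstream surface 2 mm higher, which supplies about 20 Pa. Allow 20 minutes of settling, repeat the train, and compare spike counts at 10–300 ms with the baseline and a sham exchange.

Upstream responses should cease, apart from directly evoked antidromic spikes. Downstream counts should remain near baseline, although the peak may come somewhat earlier, and they still include local recurrent activity. These expectations rest on a single device design and should be confirmed in both chambers of each preparation.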